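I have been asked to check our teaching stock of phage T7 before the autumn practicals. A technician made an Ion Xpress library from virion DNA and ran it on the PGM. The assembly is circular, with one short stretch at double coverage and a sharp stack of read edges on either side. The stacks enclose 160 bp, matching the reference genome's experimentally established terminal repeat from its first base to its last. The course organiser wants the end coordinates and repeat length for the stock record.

My first question is whether these stacks could sit inside the real ends. That happens when terminal DNA is lost or underrepresented in a library. The read edges and coverage step then move inward together, and in Ion Torrent data one end can fall roughly 75 bp short while the other is right. For a new phage, I would call both positions approximate and the repeat a likely minimum until I had run-off Sanger reads from virion DNA.

Here, though, the termini are already known from independent experiments, and both stacks land on them. If missing terminal DNA had displaced either stack, the enclosed sequence would be a truncated version of the reference repeat. It is complete, so this library reaches both ends.

I can therefore take the boundaries as they stand. I will open the circle at the start of the repeat, put one copy at each end, and run the usual comparison for variants. The record will give those coordinates and a 160 bp repeat matching the reference. I have no primers to order.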